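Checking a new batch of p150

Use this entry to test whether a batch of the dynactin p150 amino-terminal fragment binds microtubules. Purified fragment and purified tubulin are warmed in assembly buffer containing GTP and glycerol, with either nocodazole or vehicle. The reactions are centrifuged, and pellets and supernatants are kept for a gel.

In cells extracted on the dish, nocodazole can raise retained dynactin, apparently through recruitment to the nuclear envelope. These tubes contain only purified proteins, so the ordinary reading holds.

1. Load equal proportions of pellet and supernatant, so that the bands are comparable.
2. Confirm that nocodazole reduced pelleted tubulin, because the control depends on losing polymer.
3. Calculate pellet/(pellet + supernatant) for p150, which corrects for input.
4. Subtract the nocodazole value from the vehicle value to remove background sedimentation. A reproducible positive difference indicates binding.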